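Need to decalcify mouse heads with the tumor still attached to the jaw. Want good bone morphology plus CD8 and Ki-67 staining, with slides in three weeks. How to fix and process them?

I'd fix in formalin, decalcify in neutral EDTA and embed in paraffin. That preserves bone and both antigens, and fits three weeks if you trim the heads first.

Remove the skin except over the tumor, and take off the back of the skull and the brain. Fix in 20 volumes of 10% neutral buffered formalin for 24 to 48 hours at room temperature with rocking. Perfusion helps but isn't essential. Then halve the head along the midline, or cut 3 to 4 mm coronal slabs with a fine saw if you want the other side for comparison, keeping the tumor and bone interface intact. Any microCT must happen before decalcification.

Rinse well and transfer to 10 to 14% EDTA, pH 7.2 to 7.4, using at least 20 volumes on a shaker at room temperature. Change it every two days and expect 10 to 14 days. Teeth finish last, so clip off the incisor crowns if you don't need them. Check the endpoint by X-ray, or by passing a fine needle through the jaw of a spare head. If progress is slow at day 7, move to 37°C, at a small cost to morphology.

Wash for several hours, transfer to 70% ethanol, and process on an extended cycle. Cut 4 to 5 µm sections onto adhesive slides and dry them overnight at 37°C, then bake for an hour at 60°C. Book histology now for about day 16.

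For mouse CD8, use a paraffin-compatible clone such as D4W2Z or 4SM15, since the flow clone 53-6.7 works poorly here. SP6 works well for Ki-67. Retrieve in a water bath at about 95°C for 20 minutes, because pressure cooking tends to lift bone. Run spleen through the same EDTA as a control for both.

If time runs short, 5 to 10% formic acid takes about two to four days, but can weaken staining, so test it first. Avoid hydrochloric and nitric acid decalcifiers.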